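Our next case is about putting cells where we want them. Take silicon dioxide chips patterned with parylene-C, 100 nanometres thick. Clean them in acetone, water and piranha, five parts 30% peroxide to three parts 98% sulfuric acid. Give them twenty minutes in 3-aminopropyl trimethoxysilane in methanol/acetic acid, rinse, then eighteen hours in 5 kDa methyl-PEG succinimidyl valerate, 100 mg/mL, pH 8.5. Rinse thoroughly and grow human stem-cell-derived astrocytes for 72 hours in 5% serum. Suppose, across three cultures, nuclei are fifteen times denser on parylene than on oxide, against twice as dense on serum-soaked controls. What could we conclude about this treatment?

We could conclude that the treatment confines these astrocytes to parylene much better than serum soaking does. The contrast rises from 2:1 to 15:1, a 7.5-fold improvement, and is present after three days in medium containing serum.

The chemistry explains why. Piranha leaves the oxide rich in silanol groups, with which the silane condenses to give a surface bearing amines. At pH 8.5, the succinimidyl ester reacts with those amines and anchors PEG through stable amide bonds. The hydrated PEG layer resists adsorption of serum proteins such as fibronectin and vitronectin, leaving cells little to grip. Parylene adsorbs those proteins and supports attachment.

Since the whole chip meets every reagent, we might wonder whether PEG also coats the parylene. Parylene-C is a fairly inert polymer with no silanols or amines of its own. Piranha may oxidise its surface slightly and allow some grafting, but to spoil the pattern that layer would have to be dense enough to repel cells. It would then make the two surfaces more alike and pull the ratio towards one. We have the opposite result, with cells favouring parylene fifteen to one, so whatever PEG is there is too sparse to undo the selectivity, and it cannot have created the contrast.

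We can also put the result in practical terms. For equal areas of the two materials, about 94% of the nuclei would lie on parylene after treatment, compared with about 67% on the controls. Stray cells on the oxide fall from one in three to one in sixteen. We therefore have an effective way to pattern these astrocytes on parylene-C over 72 hours in 5% serum.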